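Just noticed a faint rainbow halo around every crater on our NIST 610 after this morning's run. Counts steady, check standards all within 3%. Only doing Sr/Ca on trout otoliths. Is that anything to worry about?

No, that's normal. The halo is a very thin film of ablated material that has settled around the crater, and it produces interference colours just as oil does on water. With steady counts and check standards within 3%, this morning's Sr/Ca data are fine to use.

Keep new spots on clean glass outside the halos, and when the surface gets crowded, give it a light repolish and sonicate it in ultrapure water. If the halos ever grow noticeably and sensitivity drops too, check the helium flow and cell seals.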